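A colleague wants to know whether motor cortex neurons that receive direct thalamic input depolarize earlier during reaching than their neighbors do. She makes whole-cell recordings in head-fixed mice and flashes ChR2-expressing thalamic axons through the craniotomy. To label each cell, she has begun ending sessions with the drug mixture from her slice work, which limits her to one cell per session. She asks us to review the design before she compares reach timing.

Your comparison needs reliable labels, so calibrate them separately. In roughly 15 cells, measure EPSP latency at about 20 mW, apply 1 mM topical tetrodotoxin (TTX) alone, confirm that injected current evokes no spikes, and stimulate again. Direct EPSPs persist under this strong light, while indirect ones vanish. The slice mixture adds an unnecessary convulsant, 4-aminopyridine, and its micromolar TTX might leave deep neurons firing. Choose the pre-drug latency separating the groups, probably near 5 ms, then label your reaching cells without drugs under identical illumination. If latencies overlap substantially, keep using TTX.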